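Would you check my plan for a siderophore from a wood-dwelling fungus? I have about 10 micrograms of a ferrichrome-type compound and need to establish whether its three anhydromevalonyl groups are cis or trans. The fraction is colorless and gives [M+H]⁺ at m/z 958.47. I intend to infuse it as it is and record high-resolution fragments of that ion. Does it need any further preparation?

Fragmenting a siderophore as isolated falls short when it contains iron, because the isomeric complexes break up similarly. Your ion at 958.47 is already the protonated iron-free ligand, however, so go ahead with no further treatment.

Conclude trans if you get abundant m/z 828.399, which reflects elimination of an internal hydroxyornithine (130.074 Da) with the three acyl groups still attached. Conclude cis if repeated 112.052 Da acyl losses account for most of the signal. A small 828.410 is compatible with cis, as it comes from shedding one acyl group together with water.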